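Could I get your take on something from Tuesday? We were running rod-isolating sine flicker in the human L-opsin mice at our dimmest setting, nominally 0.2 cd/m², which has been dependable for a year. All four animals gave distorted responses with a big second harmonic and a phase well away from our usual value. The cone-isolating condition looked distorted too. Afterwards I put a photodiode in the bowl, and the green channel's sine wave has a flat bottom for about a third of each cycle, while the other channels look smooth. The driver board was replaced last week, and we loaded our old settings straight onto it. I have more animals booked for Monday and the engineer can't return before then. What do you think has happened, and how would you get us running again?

The new board almost certainly has a different turn-on threshold or offset, so your old settings drive the green LED below cutoff. Clipping adds harmonics and breaks the silent substitution, which explains both conditions and the odd phase. Treat Tuesday's recordings as unusable.

For Monday, I'd run all the LEDs ten times brighter and add a 1.0 neutral density filter between them and the eye. That keeps you at 0.2 cd/m² while lifting green out of its dead zone. Use more density and drive if the trough still flattens, and check that the peaks don't clip. Filter gel will do, but seal any light leaks.

Measure output against drive for every channel through the filter, since gels aren't perfectly neutral and even the smooth channels may have changed gain. Then rebuild the lookup tables and recalculate both isolating stimuli. If the board has a documented offset adjustment, correcting that may be enough, but you'll still need to recalibrate.

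Before anaesthetising anything, check each channel with the photodiode at your actual settings, aiming for the right mean and contrast with harmonics below about 1 to 2%. Run one control mouse first and compare its phase with your historical values.

If you can't get a filter, reduce all channels' modulation by the same factor after recalibrating, probably to just under half, and average longer.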